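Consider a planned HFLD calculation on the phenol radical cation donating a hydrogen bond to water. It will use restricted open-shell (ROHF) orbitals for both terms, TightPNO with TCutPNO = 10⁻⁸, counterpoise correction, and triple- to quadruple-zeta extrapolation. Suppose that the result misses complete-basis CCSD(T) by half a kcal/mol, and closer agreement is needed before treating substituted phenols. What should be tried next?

The calculation has two additive parts, and one has inherited a condition from the other. Refining numerical settings cannot remove an error introduced in that way, because every refinement keeps the same condition.

Here the Hartree–Fock term has inherited spin restriction from the dispersion step. Half a kcal/mol is an ordinary error for ROHF in this family, with no established direction. The lack of spin polarization may account for it. Larger basis sets would probably waste time, and quasi-restricted (QRO) reference energies tend to do worse.

The next step is to separate the two choices, since only dispersion needs a restricted determinant. Run unrestricted Hartree–Fock (UHF) on the complex and fragments, take the counterpoise-corrected interaction energy from those runs, and add QRO dispersion. Errors of about 0.2 kcal/mol are typical, and MP2's preference for ROHF has no bearing on this. Then inspect ⟨S²⟩ for the complex and cation. Strong contamination, suggested by a deviation beyond roughly 0.2, is the reason to reconsider both restricted totals against the benchmark. Without it, adopt UHF for the series.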